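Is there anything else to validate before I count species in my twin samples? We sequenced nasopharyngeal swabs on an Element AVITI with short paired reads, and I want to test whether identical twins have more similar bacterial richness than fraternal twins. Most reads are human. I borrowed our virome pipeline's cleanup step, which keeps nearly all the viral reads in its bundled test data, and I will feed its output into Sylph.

Yes, you should test how that cleanup changes richness in the actual swabs. Preserving simulated viral reads says little about bacteria near the detection limit. If the step uses Bowtie2's `--very-sensitive-local` on individual mates, be prepared for around two-thirds fewer species than default filtering gives. Changing short-read instruments does not remove the concern, though that estimate rests on nasal data and one profiler.

Generate both the default end-to-end output and the sensitive unpaired output against T2T-CHM13, dropping pairs if either read maps. After identical Sylph runs, compute each person's loss as one minus the ratio of sensitive to default richness. Then estimate and publish your twin correlations under both settings. Do this even if Bray-Curtis distances between versions are tiny, because rare species barely influence them.

Don't assume the larger count is right, either. If a species you care about vanishes, align the discarded reads to its genome and to the human genome. Full-length matches scattered across the bacterial genome suggest that you lost a real organism. Better human matches suggest that the original call was spurious.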